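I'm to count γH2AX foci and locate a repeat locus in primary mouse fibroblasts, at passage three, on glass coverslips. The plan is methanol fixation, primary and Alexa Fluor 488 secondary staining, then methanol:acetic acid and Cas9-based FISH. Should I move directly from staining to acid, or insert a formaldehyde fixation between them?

That extra step exists only because I assume processing will erase the signal. Yet detection needs just a durable remnant, which often outlasts harsh treatment. Alkaline tuberculosis extracts, once cleaned, can give sequencing libraries that require paired DNA strands, for unknown reasons.

My remnant would be bound antibody. Underrating it means adding crosslinks that probably obstruct Cas9.

In U2OS cells, acid before antibodies largely abolishes histone staining, whereas finished staining can survive uncrosslinked, keeping its counts but sometimes losing contrast and colocalization. Labs' results are mixed, and for primary cells this is only a suspicion. I'll pilot the direct route on etoposide-treated coverslips, using 1:1 methanol:acetic acid for 20 minutes at −20°C. If counts match methanol-only controls, both then and after FISH, I'll omit formaldehyde.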